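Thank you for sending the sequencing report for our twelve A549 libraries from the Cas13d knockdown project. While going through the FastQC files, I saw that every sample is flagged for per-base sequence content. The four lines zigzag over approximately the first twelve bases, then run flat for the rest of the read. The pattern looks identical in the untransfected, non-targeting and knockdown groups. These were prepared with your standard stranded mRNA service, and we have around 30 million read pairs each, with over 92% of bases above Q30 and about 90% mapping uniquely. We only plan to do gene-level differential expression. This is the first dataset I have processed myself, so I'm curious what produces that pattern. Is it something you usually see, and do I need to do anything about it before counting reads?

Yes, that pattern is normal for stranded mRNA libraries, and you don't need to do anything about it before counting.

It comes from the random hexamers used to prime cDNA synthesis. Some hexamer sequences prime more efficiently than others, so reads tend to start at certain sequence contexts, which skews the base composition over roughly the first twelve positions. FastQC expects the even composition of a randomly sheared genomic library, so it flags almost every RNA-seq dataset made this way. An identical pattern across your groups is just what you'd expect from library chemistry.

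Those bases are real transcript sequence, so leave them on. Trimming would tidy the plot without changing which fragments were captured, and the shared bias largely cancels when you compare the same gene between samples. Your depth, Q30 and unique mapping rate are all good for gene-level differential expression.

The setting worth checking is strandedness. Most stranded mRNA kits give reverse-stranded libraries, which means -s 2 in featureCounts, along with -p and --countReadPairs for paired reads. You can confirm this by counting one sample with both -s 1 and -s 2, as the correct setting will assign far more reads. Then take the raw counts into DESeq2 or edgeR, check on a PCA plot that replicates group together, and use knockdown versus non-targeting as your main comparison.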